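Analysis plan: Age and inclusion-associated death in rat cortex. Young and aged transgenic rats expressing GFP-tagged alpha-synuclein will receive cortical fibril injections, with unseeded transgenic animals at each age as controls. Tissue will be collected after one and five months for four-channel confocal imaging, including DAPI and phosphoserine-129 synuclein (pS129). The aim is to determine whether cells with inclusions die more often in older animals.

Inclusions will be identified from GFP before anyone views pS129, including during field selection. Bright, compact or flame-shaped deposits will qualify if they exceed size and intensity limits set on age-matched controls. In synuclein-GFP mice, the few inclusions without pS129 often belong to pyknotic cells, so a double-positive criterion would underestimate death.

Each somatic deposit will be linked to its nucleus in three dimensions. Pyknosis, pS129 and identity (NeuN, GFAP or Iba1 on neighboring sections) will be recorded independently, and marker-negative cells will remain included.

The endpoint per rat will be pyknotic hosts divided by all GFP-defined hosts, stratified by pS129 and identity. Ages will be compared within cell types, because astrocytes can carry most late inclusions and greatly outlast affected neurons. A different host mixture could otherwise pass for an age effect.

These patterns rest on one overexpressing mouse line and may differ in rats. A pilot will therefore measure host identities and pyknosis by pS129 status, with anti-GFP, ubiquitin and TUNEL staining to verify negative deposits.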